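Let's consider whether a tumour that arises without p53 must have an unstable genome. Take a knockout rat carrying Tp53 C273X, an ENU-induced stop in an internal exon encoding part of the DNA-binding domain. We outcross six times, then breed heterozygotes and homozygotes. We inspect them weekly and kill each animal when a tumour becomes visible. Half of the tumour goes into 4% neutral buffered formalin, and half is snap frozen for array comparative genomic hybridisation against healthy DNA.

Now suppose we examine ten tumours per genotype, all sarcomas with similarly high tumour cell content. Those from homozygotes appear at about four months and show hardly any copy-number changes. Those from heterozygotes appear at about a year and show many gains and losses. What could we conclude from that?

The obvious reading is that a sarcoma can arise without p53 and yet accumulate few gains or losses. That would fail if our homozygotes retained p53 function. However, an internal stop should trigger nonsense-mediated decay, and any protein made would lack part of the DNA-binding domain and the whole tetramerisation domain, so we can treat the allele as null.

Could we have missed the changes? Normal cells can flatten an array profile, but tumour content is similarly high in both groups, and the heterozygotes show that our method detects gains and losses. The homozygous tumours had less time to acquire them, which may help explain the contrast, but they became tumours nonetheless. We should confine our claim to copy number, since arrays miss point mutations, balanced rearrangements and changes present in only a few cells.

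With ten tumours per genotype, the reading holds. We can conclude that extensive clonal copy-number change is neither an inevitable result of lacking p53 nor a requirement for these sarcomas to form.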